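A microbiologist naturally assumes that washing yeast leaves it as it was. However, cells bearing the adhesion protein Als5p bind more strongly after a single spin and gentle resuspension, probably because force gathers the protein into patches. Their adhesion in culture is therefore overestimated.

The error runs the other way when C2C12 muscle precursors are detached and given DNA with the polymer GenJet. Many stay rounded and few form fibres, possibly from the stress of the treatment, so their capacity is underestimated. Whatever the mechanisms, each preparatory step changes the living cells that it was meant only to make ready.

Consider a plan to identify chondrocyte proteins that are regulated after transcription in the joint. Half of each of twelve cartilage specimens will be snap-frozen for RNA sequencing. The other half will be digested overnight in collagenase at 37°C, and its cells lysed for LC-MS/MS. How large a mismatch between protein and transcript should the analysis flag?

Digestion corresponds to the spin or the detachment, and only the protein half undergoes it. The RNA will describe cells in cartilage, while the proteins describe cells after a night of adapting to isolation. Several percent of proteins shift, mostly upward and some more than tenfold. These could pass even a strict threshold and be credited to unusual translation or stability.

Yeast can be assayed unwashed, and muscle precursors treated where they lie, but chondrocytes must be freed from their matrix. Because they needn't live, fix them beforehand. Rapid digestion under a translation inhibitor would create mismatches of its own as unstable proteins disappeared. When one half is frozen, place the other, in fragments, in 0.1% paraformaldehyde for 2 hours at 4°C. Wash, then digest with pronase followed by collagenase. Cell release still works, giving about 7,000 quantifiable proteins, and the threshold should be set on those data.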